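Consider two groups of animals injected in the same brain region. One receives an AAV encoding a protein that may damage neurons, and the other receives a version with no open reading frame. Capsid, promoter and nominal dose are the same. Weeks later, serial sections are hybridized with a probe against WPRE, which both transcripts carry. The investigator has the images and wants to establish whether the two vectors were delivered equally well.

Start with how the image forms. Vector enters cells, surviving cells transcribe it, and the probe binds whatever RNA remains accessible. As a rough model,

S = k × G × F × R,

where S is background-corrected density, k is assay sensitivity, G is delivered genomes per unit area, F is the fraction remaining after cell loss, and R is detectable RNA per genome.

Staining the groups together cancels k, leaving

S(null) / S(coding) = [G(null) / G(coding)] × [F(null) / F(coding)] × [R(null) / R(coding)].

Reading density as delivery assumes that the last two ratios multiply to one. However, null RNA tends to appear as puncta while coding RNA fills cells, probably through nuclear retention or faster decay of the null. Its lower R can outweigh both a larger dose and substantial killing by the coding vector. We should therefore predict a weaker null. Evidence is too sparse to assign R a value, so we need measurements that depend on it less.

1. Fix the input by matching doses with droplet digital PCR, as qPCR can disagree roughly twofold.
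2. Declare the expected difference beforehand. Equal-density requirements, shared intensity cutoffs and normalization to S all import R, so reject them.
3. Choose a threshold from pilot and uninjected tissue that retains lone puncta. A dotted cell then counts as labeled just as a filled cell does.
4. Trace the territory containing labeled cells through the series. Coverage is territory area within the target divided by total target area. Positive-pixel area would reintroduce R.
5. Document cellular patterns at high magnification with counterstained nuclei. Reserve density checks for a single construct, where R is comparable.
6. For quantitative equivalence, estimate G from tissue vector DNA before degeneration, when F is near one. This also tests the model.

It follows that widespread weak puncta support delivery, whereas absent or misplaced label suggests technical failure. More null vector should widen the territory, but adding it to equalize S unbalances G and may provoke gliosis.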